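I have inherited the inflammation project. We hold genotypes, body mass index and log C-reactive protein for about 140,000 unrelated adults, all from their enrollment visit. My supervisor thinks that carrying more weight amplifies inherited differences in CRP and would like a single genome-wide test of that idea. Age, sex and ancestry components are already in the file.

Above all, I must multiply the interaction score by BMI's polygenic score, leaving measured BMI as a main effect. My test is of the product in:

CRP ~ S_add + BMI + S_int + S_int×S_BMI + covariates

Why not multiply by BMI itself? Should CRP really modify a genetic value g for BMI, my scan would collect g's variants, and that product would contain about g²×CRP. I'd be predicting CRP from itself. The coefficient would be biased, so robust errors wouldn't rescue me. S_BMI carries no such term.

For weights, I'll standardize both traits and run two covariate-adjusted scans in 80% of participants: CRP ~ aG + BMI + b(G×BMI), and BMI ~ dG. The other 20% supply the test, using standardized S_add = ΣaG, S_int = ΣbG and S_BMI = ΣdG. I'll lose power, so I must confirm that S_BMI predicts BMI.

Everything then gets repeated with BMI as the outcome, at 0.025 per direction. Since the evidence for this approach is largely simulated, I'll simulate calibration and power on our genotypes. At best, I can claim directional asymmetry, which falls short of causation.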